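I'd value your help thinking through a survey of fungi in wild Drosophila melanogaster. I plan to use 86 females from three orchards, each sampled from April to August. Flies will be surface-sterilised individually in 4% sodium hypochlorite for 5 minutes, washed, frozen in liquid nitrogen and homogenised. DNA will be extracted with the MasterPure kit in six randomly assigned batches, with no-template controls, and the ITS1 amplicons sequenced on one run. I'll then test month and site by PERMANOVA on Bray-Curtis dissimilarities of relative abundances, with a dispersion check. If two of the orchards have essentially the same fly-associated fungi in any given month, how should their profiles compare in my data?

Let's follow a yeast cell swallowed in the orchard. While the fly is alive, the cell can be digested, excreted or joined by yeasts from bait. Hours in a trap or vial could change the gut community, but to separate two matching orchards, we would need handling to differ consistently between them. Nothing here suggests that, and a short, uniform interval from capture to freezing keeps the risk small.

Next come five minutes of bleach. A cell on the cuticle is destroyed, while ours is largely sheltered in the gut, and liquid nitrogen then stops further change. We are measuring mainly internal fungi, with the same selection at each site.

At extraction, our cell may resist lysis or have its DNA joined by reagent contaminants, which matters for a single fly. Could batches invent an orchard difference? They would have to line up with orchard, and random assignment makes that unlikely. They will mostly add scatter, which we can assess using the blanks and a batch term. Lysis and ITS copy-number biases apply to both orchards alike.

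So we should expect the two orchards to overlap within each month, with between-orchard dissimilarities about the same as those within an orchard, and to shift together through any seasonal change. Individual flies may still differ greatly. We should compare that pair with permutations restricted within month, since the third orchard could drive an overall site effect. With about six flies per orchard per month, a nonsignificant result would fit similarity without proving it.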